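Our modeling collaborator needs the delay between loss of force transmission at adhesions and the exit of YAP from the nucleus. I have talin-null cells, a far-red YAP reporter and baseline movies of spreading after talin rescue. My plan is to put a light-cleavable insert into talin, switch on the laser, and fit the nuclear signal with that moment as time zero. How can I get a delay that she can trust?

First secure time zero, because slow talin release would masquerade as signaling delay. PhoCl and PhoCl2c cannot be trusted to separate promptly under tension, even in intense light.

Bridge talin after residue 447 with AsLOV2-Zdk2, which carries talin-scale loads for minutes in darkness. Choose V416L, whose slow rebinding limits reconnection. Apply repeated 458 nm pulses from about 3 mW/cm², and avoid 488 nm imaging. Label both halves, then measure each cell's YAP delay from when the rod starts moving inward, away from the head. An identically illuminated, light-insensitive control should show neither response.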